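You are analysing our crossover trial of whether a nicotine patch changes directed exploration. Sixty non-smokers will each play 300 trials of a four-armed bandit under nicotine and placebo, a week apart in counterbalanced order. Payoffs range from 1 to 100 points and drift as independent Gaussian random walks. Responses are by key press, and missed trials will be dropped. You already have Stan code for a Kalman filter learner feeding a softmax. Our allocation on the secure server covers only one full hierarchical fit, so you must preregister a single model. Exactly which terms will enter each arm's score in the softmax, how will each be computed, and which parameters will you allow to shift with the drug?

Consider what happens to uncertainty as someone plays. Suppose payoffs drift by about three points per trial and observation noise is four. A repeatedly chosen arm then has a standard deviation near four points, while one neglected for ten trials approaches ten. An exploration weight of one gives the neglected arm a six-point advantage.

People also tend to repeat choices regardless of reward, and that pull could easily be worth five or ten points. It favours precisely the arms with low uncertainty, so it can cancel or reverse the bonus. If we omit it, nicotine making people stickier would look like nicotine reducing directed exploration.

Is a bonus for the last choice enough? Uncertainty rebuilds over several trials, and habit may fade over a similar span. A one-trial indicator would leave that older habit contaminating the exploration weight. A fading choice trace covers that history and includes simple repetition as a limiting case.

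Could nicotine change how fast it fades? At an update rate of one half, a choice keeps a quarter of its influence two trials later, whereas at 0.8 it keeps only 4 percent. Forcing both sessions to share a rate would leave such a difference to be absorbed partly by the exploration weight. Nothing here tells us whether nicotine does this, but with up to 36,000 choices we can afford to estimate it.

I would preregister each arm's score as an inverse temperature times the sum of its Kalman mean, an exploration weight times its Kalman standard deviation, and a perseveration weight times its trace. Compute these before the choice, with the filter's variances fixed at the task's values. Traces begin each session at zero and move at a fitted rate towards one when chosen and zero otherwise. Let inverse temperature, both weights and the logit of that rate vary by participant and shift with nicotine, making the exploration shift primary. Check on a small local simulation that the four shifts can be told apart. I am fairly confident in this model, though the rate may be estimated loosely.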